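What makes a negative control negative?

Fly geneticists long used a deletion of the receptor Draper as a complete knockout. Because these animals mostly prune their neurons normally, a backup receptor seemed necessary. In fact the deletion leaves some Draper protein, and removing it entirely disrupts pruning consistently.

Microbiologists use cultures without inducer as the off state of a tetracycline switch. But a cassette that is well controlled in E. coli can be almost fully active in Pseudomonas putida, possibly through a shortage of repressor. Both controls are trusted for their design, while the supposedly missing activity continues.

Exercise.

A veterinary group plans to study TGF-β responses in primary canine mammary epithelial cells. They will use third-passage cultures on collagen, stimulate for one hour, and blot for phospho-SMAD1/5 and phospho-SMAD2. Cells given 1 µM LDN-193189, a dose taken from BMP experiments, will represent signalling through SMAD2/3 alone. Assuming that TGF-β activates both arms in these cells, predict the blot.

Solution. The control borrows its off state from another context, and incomplete suppression tends to make the suppressed component look unimportant. The drug may leave activity behind, as the Draper deletion does, and a change of setting may expose it, as with the bacterial switch. Responses that need SMAD1/5 could then be credited solely to SMAD2/3.

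In the human and mouse mammary lines examined, this dose abolishes BMP-induced phospho-SMAD1/5 but merely lowers the TGF-β-induced signal, possibly because inhibited ACVR1 still displays SMAD1/5 to TGFBR1. For dog cells, suspect a faint surviving band beside intact phospho-SMAD2. To settle it, include unstimulated cells, and BMP4 with and without drug.

If a remainder appears, no new mutant or switch is needed at first. Add SB-431542 to the LDN-193189, starting at 0.125–0.25 µM, which works in those mammary lines. Titrate it in the canine cells, seeking the lowest dose that restores baseline phospho-SMAD1/5 and largely preserves phospho-SMAD2.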